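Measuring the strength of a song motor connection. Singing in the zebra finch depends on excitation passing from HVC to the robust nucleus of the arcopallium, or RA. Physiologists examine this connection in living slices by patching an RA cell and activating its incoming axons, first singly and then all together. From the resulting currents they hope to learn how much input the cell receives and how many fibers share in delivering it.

The most consequential decision is made when the tissue is glued down. An atlas suggests a parasagittal cut, because the two nuclei are similarly placed relative to the midline. However, the ends of a pathway do not define its route. Fibers running obliquely exit a thin section within a short distance, and the survivors give a normal-looking response that understates the connection.

To retain more of them, use a mounting block inclined at approximately 26°. After a midline cut, fix each half of the brain to the block with its dorsal side down. The natural interpretation is that the exposed medial surface contacts the block and the dorsal border faces its foot. Collect slices 300 µm thick. The best contains the greatest share of both the approaching tract and RA, which should exceed 600 µm in width.

Let the maximal evoked current be the judge of the plane. The angle rests on limited practical experience, so a laboratory adopting it should compare inclined and level cuts from the same animals. If total current grows while individual fibers remain about as strong, more connections have survived. If it does not, examine the direction of incline and test angles on either side. Keep the final arrangement throughout, or differences in preservation may be read as developmental loss.

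For recording, suppress fast inhibition, set the holding potential to −70 mV, and position the stimulator about 1 mm dorsal to RA. Shocks that fail 25–75% of the time reveal single-fiber strength on their successful trials. Total strength is reached when three times the stimulus recruits nothing further.

Total strength divided by mean single-fiber strength at that age estimates fiber number. For a second estimate, average the fraction of each cell's total supplied by one fiber and invert it. Either figure is a lower limit and presupposes linear summation.

The incline is particular to this projection in this species, and should make little difference to measurements of intrinsic excitability.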